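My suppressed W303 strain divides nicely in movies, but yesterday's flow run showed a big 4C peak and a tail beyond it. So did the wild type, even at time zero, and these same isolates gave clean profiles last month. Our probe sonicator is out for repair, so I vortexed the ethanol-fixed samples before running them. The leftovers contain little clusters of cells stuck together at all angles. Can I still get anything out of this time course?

Very probably, because you still have fixed cells. The extra signal is almost certainly clumping from the missed sonication: it appears in wild type at time zero, and vortexing separates yeast poorly.

Borrow a probe sonicator and try one wild-type sample first. Pellet an aliquot, rehydrate in 50 mM sodium citrate, and do your usual RNase, protease and staining steps. Just before running, sonicate for about 5 to 10 seconds at low power. A sonicating bath for a few minutes is the next best choice. Check under the microscope for single and budded cells, and once the 1C and 2C peaks look like last month's, treat every sample identically. A 35 to 40 micron mesh prevents clogs but lets small clusters through. Samples still in ethanol will keep for weeks at 4°C or minus 20°C, so you can also wait for the repair.

Yesterday's files may give rough replication timing if you gate singlets on fluorescence width against area. I wouldn't use them to judge rescue, since that gate discards real cytokinesis failures along with the clumps. If a 4C peak persists only in the suppressed strain after sonication, digest the walls of an aliquot with zymolyase to see whether it reflects a remaining cell separation defect.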